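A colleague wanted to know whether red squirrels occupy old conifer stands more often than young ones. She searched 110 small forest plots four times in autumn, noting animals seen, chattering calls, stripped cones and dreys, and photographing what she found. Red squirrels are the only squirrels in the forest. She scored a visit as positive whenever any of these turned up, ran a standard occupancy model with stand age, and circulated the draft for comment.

The draft needs to allow for positive visits to empty plots. Dreys and stripped cones outlast their makers, and chatter from a neighbouring tree is easily placed inside a plot. Accepting them all tends to overstate occupancy and may blur the age effect.

She should first grade individual observations as unambiguous or ambiguous. One sign type can provide both: chatter traced to a visible squirrel inside the boundary confirms presence, whereas chatter located by ear does not.

She should then keep a binary history per sign and fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s). Here z is the plot's occupancy state, whose probability depends on stand age, and each sign has a true detection rate p_s and a false rate f_s. Unambiguous records get f = 0. They establish occupied plots, from which the model learns to tell the rates apart.

These grading rules are a judgment, and the model assumes that confirmations are never wrong. She should compare the age effect under stricter rules and with all false rates set to zero.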